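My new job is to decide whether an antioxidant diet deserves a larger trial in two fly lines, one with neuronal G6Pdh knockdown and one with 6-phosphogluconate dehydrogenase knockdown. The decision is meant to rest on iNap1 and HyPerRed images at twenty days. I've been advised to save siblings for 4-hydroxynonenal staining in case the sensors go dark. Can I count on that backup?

I can for G6Pdh, but not for the other line. At twenty days the stain rises with neuronal G6Pdh knockdown. It doesn't rise with 6-phosphogluconate dehydrogenase knockdown, although both cause neurodegeneration. A negative stain in that second line would give me no reason to credit the diet.

The siblings are worth saving. Both sensors appear, anecdotally, to lose their fluorescence in older knockdown neurons, and a vanished peroxide signal could look like a successful treatment. I'll stain fixed brains with antibodies against 4-hydroxynonenal at 1:100 and N-cadherin at 1:10, then divide the first signal by the second in the mushroom body calyx. I'll keep further flies for histology, where age-matched comparisons remain valid.

Before using any live readings, I'll check each group at twenty days against sensorless brains at identical settings, then apply an oxidant and reverse it. Dark or unresponsive groups get recorded as unmeasurable, and their imaging moves earlier.

For G6Pdh, I'll recommend the larger trial if the diet lowers the staining ratio. For the other line, I'll recommend it if histology shows less degeneration.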